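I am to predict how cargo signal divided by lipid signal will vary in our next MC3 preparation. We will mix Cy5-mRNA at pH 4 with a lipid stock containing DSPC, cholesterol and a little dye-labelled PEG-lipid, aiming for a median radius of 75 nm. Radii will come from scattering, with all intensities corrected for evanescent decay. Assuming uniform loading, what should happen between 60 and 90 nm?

The obvious calculation treats a fluorescent lipid as a measure of surface, and I know that a label can redirect its carrier by changing its charge. Could that spoil the prediction?

It would require the labelled lipid to be taken inside as the particle forms. That is probably what happens to premixed Rhod-DOPE, which is negative when MC3 is positive. Its brightness follows volume, leaving the cargo ratio almost level across sizes and making big particles look poorly filled.

Our dye is on the PEG-lipid, though, and labelled PEG-lipid reports area in just this kind of particle. Ordinary geometry applies. Cargo goes as radius cubed and lipid signal as radius squared, so their ratio goes as radius. I'll predict a rise of about 90/60, or 1.5-fold, and use the lipid channel as area.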